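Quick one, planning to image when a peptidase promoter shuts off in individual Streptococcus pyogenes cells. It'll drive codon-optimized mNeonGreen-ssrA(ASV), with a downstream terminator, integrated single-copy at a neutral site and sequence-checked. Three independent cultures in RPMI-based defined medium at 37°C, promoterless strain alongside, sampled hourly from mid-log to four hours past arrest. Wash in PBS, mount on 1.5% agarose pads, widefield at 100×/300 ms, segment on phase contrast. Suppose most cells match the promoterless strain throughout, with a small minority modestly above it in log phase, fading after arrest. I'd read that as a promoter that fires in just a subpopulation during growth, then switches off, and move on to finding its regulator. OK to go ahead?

Let's start with what a dark cell means here. mNeonGreen needs oxygen to mature and dims in acid, both relevant to a fermenting streptococcus. However, washing in PBS and mounting on pads should ease both problems, and acidity would matter most late, so it poorly explains mostly dark cells in log phase. The promoterless strain accounts for autofluorescence and readthrough from the integration site.

What that strain cannot tell us is how much expression we could miss. We have one copy of the reporter, a promoter of unknown strength, and a tag that sends protein for degradation, some of it before it matures. The remaining signal competes with the cells' own green fluorescence. If every cell expressed at a level just below our detection limit, ordinary variation in expression, size and proteolysis would lift a few above it. We would see mostly blank cells and a modestly brighter minority, exactly the proposed result. A true subpopulation could look like this too, but nothing here separates the two, and independent cultures would reproduce either.

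The same limit affects the timing. A small fall in synthesis, or a change in degradation after arrest, could push that upper tail into the background while the promoter stays active. We could then spend months seeking the regulator of a switch that does not exist.

I would hold off on the regulator search, because I am fairly sure these images alone could not support that reading. First, we should put the same tagged reporter behind a modest constitutive promoter at the same site, to see whether uniformly expressing cells stay detectable throughout the time course. Second, we should measure the native peptidase transcript by single-molecule FISH before and after arrest. If a distinct expressing minority appears and then disappears there too, the search is justified.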